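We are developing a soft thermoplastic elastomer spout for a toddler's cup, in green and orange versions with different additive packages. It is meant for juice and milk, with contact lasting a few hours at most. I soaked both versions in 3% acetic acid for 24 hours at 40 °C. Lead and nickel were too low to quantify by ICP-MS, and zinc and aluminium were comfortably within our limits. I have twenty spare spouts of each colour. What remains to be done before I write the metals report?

Test both colours in 50% ethanol alongside the acid, and let the higher result for each metal decide. Your present data speak for juice, but leave milk untested. An elastomer that yields almost no lead or nickel to acid can exceed its limit in this dairy simulant, with lead sometimes differing by two orders of magnitude. The order can also reverse, and acid is generally harsher for zinc and aluminium, so neither liquid replaces the other.

Treat green and orange as separate materials. Too few formulations have been examined to predict behaviour from polymer type.

Start with unused spouts. Cut replicate pieces for each liquid, measure their whole surface including the cut faces, and immerse them individually in polypropylene tubes at 2 mL per cm². Prepare blanks of both liquids and process them like samples, so that contaminated ethanol cannot be mistaken for release.

Hold everything at 40 °C for 24 hours, which suits your stated use. If you want to cover drinks left for longer than a day, run ten days as well, since lead can emerge late in ethanol. Record blotted weights before soaking and at each endpoint. A large rise followed by a fall points to degradation, but slight swelling is no reassurance about metals.

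Spike each extract with ruthenium, then dilute it one in ten with 3.5% nitric acid. Sonicate for 90 minutes at 70 °C to evaporate the ethanol, top up the lost volume and measure by ICP-MS. Use the spike to correct dilution errors, and set quantification limits separately for the two liquids.

In the report, show both values for every metal and colour, and compare the larger with your limit. Retest narrow passes or failures. If a failure would force reformulation, confirm it in real milk, because the match between milk and ethanol is not established for elastomers.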